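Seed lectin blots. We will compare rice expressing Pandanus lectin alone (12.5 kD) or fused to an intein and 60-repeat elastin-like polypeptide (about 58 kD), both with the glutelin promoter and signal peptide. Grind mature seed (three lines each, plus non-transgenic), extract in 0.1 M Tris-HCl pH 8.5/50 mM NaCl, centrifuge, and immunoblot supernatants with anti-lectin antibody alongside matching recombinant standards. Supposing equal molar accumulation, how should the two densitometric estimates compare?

I'm measuring only what reaches the supernatant, so I need both proteins to extract equally well. Mild Tris and salt suits small, soluble proteins such as the free lectin. The expectation that an elastin-like polypeptide (ELP) fusion will also dissolve comes largely from hydrated material such as bacteria, where its aggregation is readily reversible. Does mature rice endosperm offer the same conditions?

I doubt it. The signal peptide sends the fusion into the endoplasmic reticulum, where concentrated ELP tends to self-associate into protein bodies. It accumulates alongside prolamins and glutelins, neither of which dissolves in this buffer, and then the seed dries. Low salt and cold would favour redissolving pure ELP, but they will do little for ELP embedded in a compact, disulfide-linked storage matrix. Some free lectin may be trapped too, but it lacks the large aggregating tag. Merely halving relative recovery would create a false twofold difference, and I think a larger loss is plausible.

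I also wonder about size, since 12.5 and 58 kD proteins transfer and bind to membranes differently. The matching standards should largely correct that. I just need to keep the units straight, because equal moles would mean about 4.6 times more fusion by mass. Those standards never pass through the seed, however, so they cannot correct for extraction.

I therefore expect the fusion's molar estimate to come out well below the free lectin's, possibly with a barely visible 58 kD band, despite equal accumulation. Before calling that poor expression, I would re-extract the pellets with SDS, 6 to 8 M urea and a reducing agent, and blot equal seed equivalents of both fractions. For the actual comparison, I would extract all lines directly in that denaturing buffer.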